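It is easy to blame cold alone when chilled, brightly lit plants lose photosynthetic efficiency. Yet the flashes used to measure it can apparently inhibit them if given more often than hourly, possibly by overloading electron carriers. The flashes add very little light, which shows that a seemingly negligible probe can matter to a system under strain.

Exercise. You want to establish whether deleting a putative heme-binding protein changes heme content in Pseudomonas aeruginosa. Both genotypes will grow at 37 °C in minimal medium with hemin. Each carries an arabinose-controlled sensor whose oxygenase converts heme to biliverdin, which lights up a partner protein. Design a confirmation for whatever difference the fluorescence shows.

Solution. This measurement also works by acting on its subject, so even a small dose could change the answer. Trace oxygenase corresponds to the flashes, and the deletion to the cold. Flashes can be stopped, however, whereas this promoter leaks without arabinose. Possibly for that reason, a mutant's heme excess can turn into a deficit in sensor-carrying cells. Whether yours behaves so must be tested.

Uninduced cells cannot count as sensor-free, even when assayed chemically. Grow each genotype in parallel with induced sensor, uninduced sensor and empty vector. Measure heme chemically, normalize to biomass, and calculate mutant divided by wild type in each condition. Base your conclusion about the deletion on the empty-vector pair, even if the other two agree against it.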